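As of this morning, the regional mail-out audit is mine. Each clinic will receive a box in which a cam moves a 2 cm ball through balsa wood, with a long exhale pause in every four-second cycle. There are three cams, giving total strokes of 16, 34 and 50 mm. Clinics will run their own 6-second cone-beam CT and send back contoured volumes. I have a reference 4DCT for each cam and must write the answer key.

Most people would copy the volumes from the 4DCT maximum intensity projections and allow a little extra shortfall for each longer stroke. If I did that, I could fail clinics for correctly drawing what they see. On long strokes, the ball crosses most positions during so few projections that only its exhale image remains contourable.

I need a key with a step in it. For this ball under cos⁶-like motion, the envelope stays whole to 10 mm amplitude, then falls to around 1.2 static volumes by 15 mm and stays there. Halving my strokes gives amplitudes of 8, 17 and 25 mm.

Using πd³/6 + πd²A/2, with diameter d and amplitude A, the true envelopes are about 9, 15 and 20 cc. My expected submissions are about 9, 5 and 5 cc. I'll label the last two as incomplete and unfit for planning.

The step's position isn't established across scanner models, so I'll pilot all three cams and request a 60-second scan from every clinic before setting pass marks.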